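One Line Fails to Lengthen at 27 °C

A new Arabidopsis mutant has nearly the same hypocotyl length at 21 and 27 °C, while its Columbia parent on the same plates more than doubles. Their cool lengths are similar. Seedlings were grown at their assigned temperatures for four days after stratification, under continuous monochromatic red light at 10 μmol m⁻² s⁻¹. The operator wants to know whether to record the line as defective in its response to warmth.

The likely cause is a real defect in the line. Growth conditions can hide the response when seedlings are warmed from germination in bright white light without long nights. That masking depends on the blue-light receptor CRY1 and flattens wild type too. These plates received only red light, which avoids cryptochrome interference, and the parent responded as expected. Leave the lamps and schedule as they are.

Score the line in the normal way.

1. Measure at least 30 seedlings per genotype and temperature in each of three biological replicates.

2. Use the group means to calculate 100 × (L27 − L21)/L21, where L is hypocotyl length.

3. Divide the mutant's increase by the parent's, and record absolute lengths beside the ratio. The similar cool lengths rule out a tall baseline as the explanation.

4. If reference mutants are included, expect *phyB* to respond very little and *pif4* to keep roughly two fifths of the wild-type response.

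If the difference repeats, record impaired warmth-induced elongation in continuous red light. Any claim about white light needs its own assay.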